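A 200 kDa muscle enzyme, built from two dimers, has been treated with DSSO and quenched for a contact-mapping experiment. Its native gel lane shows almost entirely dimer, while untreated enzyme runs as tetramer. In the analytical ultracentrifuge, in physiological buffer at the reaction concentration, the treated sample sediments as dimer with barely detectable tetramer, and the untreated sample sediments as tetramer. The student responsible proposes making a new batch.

A verdict from the gel alone could condemn intact protein. Dimer in a lane equals dimer already in solution plus dimer released during electrophoresis. DSSO treatment can enlarge the second term in weakly associated complexes, so size-exclusion chromatography against an untreated control is normally needed to isolate the first.

Here, sedimentation has already measured that first term without any gel, and it accounts for nearly all the treated protein. The dissociation is therefore real, with almost no tetramer to recover. Discard the batch and prepare another, as proposed.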